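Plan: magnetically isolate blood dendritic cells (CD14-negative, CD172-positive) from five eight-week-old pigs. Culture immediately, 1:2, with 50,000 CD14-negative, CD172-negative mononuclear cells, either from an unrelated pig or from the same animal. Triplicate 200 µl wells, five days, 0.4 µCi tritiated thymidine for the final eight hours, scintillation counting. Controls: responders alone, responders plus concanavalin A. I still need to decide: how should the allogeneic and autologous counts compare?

The allogeneic wells should give clearly higher counts than the autologous wells, probably by several-fold or more. Autologous counts should sit at or somewhat above responders alone. Concanavalin A should be well above background, although it may be past its peak by day five.

The difference comes from T cell recognition of foreign swine leukocyte antigens. Roughly 1 to 10% of T cells respond to a mismatched donor, so 50,000 responders should contain hundreds to a few thousand reactive cells. About 25,000 dendritic cells per well provide ample stimulation, and five days allows several rounds of division before the pulse. Autologous dendritic cells can drive some proliferation by presenting self or culture medium antigens, but far fewer T cells respond.

The dendritic cells are not irradiated, so could their own thymidine uptake distort the comparison? They would have to divide substantially on day five, and do so preferentially in the allogeneic wells. Blood dendritic cells divide very little in culture, and many die over that time without added growth factors. The same preparation also goes into both sets of wells at the same number, so any small contribution is shared. It cannot plausibly rival the uptake by expanding T cell clones, and the plan can stand as it is.

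I'll average the triplicates and compare allogeneic with autologous counts within each dendritic cell donor, treating the five pigs as the replicates. I'll report both counts per minute and the allogeneic-to-autologous ratio. The size of that ratio will vary with the degree of mismatch in each pairing, but the direction should be consistent.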